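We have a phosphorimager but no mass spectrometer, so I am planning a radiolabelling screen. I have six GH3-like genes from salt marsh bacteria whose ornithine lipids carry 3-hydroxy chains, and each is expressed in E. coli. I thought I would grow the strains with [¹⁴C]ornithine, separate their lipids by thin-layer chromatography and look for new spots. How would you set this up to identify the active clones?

Put the label into supplemented crude lysates, and test every clone with palmitate and the expected hydroxy acid separately. Even sensitive detection can miss an active GH3-like enzyme in growing cells, possibly because they contain little free fatty acid. Adding acid to the medium may not help, as uptake converts it to acyl-CoA. Palmitate matters because it can give a strong spot where the hydroxy acid gives almost none. Evidence for that preference is limited, and your paired lanes will check it.

1. Dry down 10 µL of 200 mM acid plus 100 µL of 0.1% Triton X-100, then sonicate for 20 minutes in Tris.
2. Make up to 200 µL, containing 100 µL lysate (about 1.5 mg/mL protein), 50 mM Tris at pH 8, 10 mM MgCl₂, 5–10 mM ATP and 35 µM labelled ornithine.
3. Leave for 30–60 minutes at 30°C, add 500 µL methanol and 250 µL chloroform, and complete a Bligh–Dyer extraction.
4. Run the organic phases beside empty-vector reactions and image the plate.

Accept spots that are specific to a clone and fade sharply when ATP, magnesium or fatty acid is left out.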